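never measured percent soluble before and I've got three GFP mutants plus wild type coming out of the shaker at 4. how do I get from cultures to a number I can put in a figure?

Lyse with mild detergent, spin, and compare the supernatant with total lysate on a gel. Sonication can disperse GFP aggregates into the supernatant, inflating your number. That varies between labs, so check by sonicating a duplicate set.

At 4, pellet equal amounts of cells, about 25 mL at OD600 2, and weigh them. You can freeze the pellets here. Resuspend in 4 mL of B-PER per gram, with nuclease, and rock for 15 minutes at room temperature. Unbroken cells look insoluble, so include a soluble control like mEGFP, and freeze and thaw everything if it extracts poorly.

Save 50 µL as total. Spin the rest cold above 20,000 g for 10 minutes, collect the supernatant and resuspend the pellet in the same volume. Boil all three in SDS buffer, load equal volumes and stain with Coomassie.

Measure the unsaturated 27 kDa bands in Fiji, subtracting background. Percent soluble is 100 times supernatant over total, and supernatant plus pellet should roughly equal total. Don't substitute fluorescence, which misses misfolded GFP. For the figure, plot three independent cultures each and state the lysis method.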